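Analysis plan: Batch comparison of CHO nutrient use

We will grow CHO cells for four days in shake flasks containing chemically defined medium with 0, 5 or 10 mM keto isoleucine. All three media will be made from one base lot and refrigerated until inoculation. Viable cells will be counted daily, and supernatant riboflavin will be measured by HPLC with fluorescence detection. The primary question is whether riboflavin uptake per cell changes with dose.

Each dose will have its own measured baseline. Keto isoleucine can lower riboflavin in cold CHO medium before inoculation, probably by accelerating its decomposition. Starting every calculation from the base lot's concentration would score that missing vitamin as uptake, with any detector.

We will assay each finished medium after mixing and at inoculation, using both foil-wrapped and normally lit portions. Quantification will use standard addition, in which known riboflavin spikes calibrate the response within each medium. Cell-free flasks at every dose will be incubated beside the cultures.

Uptake will be calculated as q = (C0 − Ct − L)/IVCD. C0 and Ct are that flask's initial and final concentrations, L is the loss estimated from its cell-free partner, and IVCD is viable cell density integrated over the same interval. If riboflavin runs out, the interval will end at the last quantifiable sample.

Unequal starting levels may affect the cells' behavior. If the baselines differ, we will repeat the comparison with riboflavin matched and confirmed by assay. Only dose effects that persist will be reported as independent of vitamin supply.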